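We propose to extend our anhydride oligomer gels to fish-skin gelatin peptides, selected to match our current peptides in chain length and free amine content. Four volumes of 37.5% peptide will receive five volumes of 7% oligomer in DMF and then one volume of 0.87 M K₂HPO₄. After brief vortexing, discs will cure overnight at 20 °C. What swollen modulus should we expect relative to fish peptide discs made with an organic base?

Most readers will ask whether fish peptides offer enough sites for cross-linking, but matching the amine content answers that. My concern is that the most concentrated salt solution arrives when the reactants are already together. Around an incoming drop, conditions are briefly extreme, and dissolved material may separate. In an idle liquid that can be reversed at leisure. In one that is curing, the solid may be built in before it can dissolve again.

With the established gelatin peptides, concentrated K₂HPO₄ gives a white precipitate, probably by local salting out, and cross-linking during that stage produces uneven gels of low modulus. Your sequence invites the same overlap. I would therefore suspect that the phosphate discs will be softer than the controls, although neither this peptide source nor this exact order has been tested. You could end up rejecting a perfectly usable formulation.

In the established system the precipitate redissolves, so the remedy is to clear it first and add the oligomer last. Try 40 µL of phosphate in 160 µL of fish peptide, mixing thoroughly for at least 30 s. Check that it becomes completely transparent, since another gelatin may behave differently. If it does, add 200 µL of oligomer, vortex for 5 s and cast at once. Make a few discs in your proposed order too. If my suspicion is right, those from the clear premix should be stiffer and closer to the organic-base controls.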